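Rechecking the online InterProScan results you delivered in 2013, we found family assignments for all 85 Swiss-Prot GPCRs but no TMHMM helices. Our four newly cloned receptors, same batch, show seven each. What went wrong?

Most likely, the Swiss-Prot sequences were never run through TMHMM. Around 2013, online InterProScan could silently omit helices for sequences identical to a UniProt entry, probably because it retrieved precalculated matches that excluded licensed predictors such as TMHMM. Even a one-residue difference avoided this, so your four new receptors would have been analysed from scratch. That fits the split, although I can't confirm it without the original job records.

To check, run one of the 85 directly through TMHMM. If helices appear, rerun all 89 together, using either DeepTMHMM or a local InterProScan 5 with TMHMM installed and the lookup disabled (`-dp`). If they don't, check that the submitted sequence was full length.

The family assignments aren't undermined by this, but treat the blank helix results as missing data, and redo any analysis that counted them as zero. SignalP is also licensed, so recheck any blank signal peptide results by running it directly.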